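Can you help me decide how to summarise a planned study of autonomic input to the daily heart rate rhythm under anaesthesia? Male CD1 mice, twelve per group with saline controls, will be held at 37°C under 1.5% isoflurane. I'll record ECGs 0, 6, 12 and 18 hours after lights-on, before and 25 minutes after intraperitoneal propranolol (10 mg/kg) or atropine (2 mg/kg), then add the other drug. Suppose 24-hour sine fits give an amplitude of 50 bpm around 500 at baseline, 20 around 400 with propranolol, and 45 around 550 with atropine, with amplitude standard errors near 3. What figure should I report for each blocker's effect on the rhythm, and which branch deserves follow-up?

Report that propranolol reduces the amplitude by 30 bpm (60%) and atropine by 5 bpm (10%), and follow up the sympathetic branch. Treating the fits as independent, each difference has a standard error of roughly 4 bpm, so the propranolol effect is clear, while the atropine change is not distinguishable from zero. Show the saline changes and mean rates alongside.

Because the drugs move the mean in opposite directions, it is worth checking whether the amplitude simply scales with rate. It is 10% of the mean at baseline, 5% with propranolol and about 8.2% with atropine, giving relative reductions of 50% and 18%. The gap narrows, but propranolol still has much the larger effect. Proportional slowing to 400 bpm would have left an amplitude of 40 bpm, twice what you would be seeing.

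On either scale, beta-adrenergic input is the main autonomic contributor to the daily rhythm in these anaesthetised mice.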